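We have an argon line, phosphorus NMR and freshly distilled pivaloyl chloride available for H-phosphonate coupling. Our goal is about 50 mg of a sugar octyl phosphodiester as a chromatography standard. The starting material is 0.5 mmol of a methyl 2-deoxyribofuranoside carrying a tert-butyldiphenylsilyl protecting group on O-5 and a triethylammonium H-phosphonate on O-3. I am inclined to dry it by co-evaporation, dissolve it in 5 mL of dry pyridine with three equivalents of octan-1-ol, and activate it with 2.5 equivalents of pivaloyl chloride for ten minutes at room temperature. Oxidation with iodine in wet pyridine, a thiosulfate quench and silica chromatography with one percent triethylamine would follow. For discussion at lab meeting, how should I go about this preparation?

Pivaloyl chloride converts the H-phosphonate into a mixed anhydride, which octanol attacks at phosphorus. Could the alcohol be consumed as its pivalate first? Acylation by this hindered chloride is much slower than the coupling, and even if all 1.5 spare equivalents reacted that way, enough octanol would remain. That excess of activator also covers traces of water left after co-evaporation.

Overactivation is my next thought, because excess chloride can form a bis-acyl phosphite and then a triester that might be mistaken for product on a plate. That chiefly happens when activation precedes addition of the alcohol. Here octanol is already present at about 0.3 M to trap the first anhydride, and ten minutes allows little of the slower acylation at phosphorus. Phosphorus NMR would also distinguish phosphites, near 140 ppm for a triester, from the desired phosphate near zero.

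Would the sugar survive? The deoxyglycoside is acid-sensitive, but pyridine buffers the acid from both coupling and oxidation, and triethylamine protects it on silica. The silyl ether tolerates wet iodine and thiosulfate. Incomplete oxidation would be obvious from the large remaining phosphorus-hydrogen coupling.

That leaves losing a charged product during workup. With both a diphenylsilyl group and an octyl chain, the triethylammonium salt should strongly favor dichloromethane over water. Its molecular weight is about 680, so 0.5 mmol corresponds to roughly 340 mg, and 50 mg requires only a fifteen percent yield. There is ample room to keep just the cleanest fractions, with octanol and its ester eluting well ahead.

I would run the preparation as proposed, and I am quite confident it will supply enough standard. Dry by co-evaporation, dissolve in pyridine with the octanol, add the pivaloyl chloride and stir for ten minutes. Then oxidize with iodine in wet pyridine, quench with thiosulfate, extract, and purify on silica with one percent triethylamine to obtain the protected phosphodiester as its triethylammonium salt.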